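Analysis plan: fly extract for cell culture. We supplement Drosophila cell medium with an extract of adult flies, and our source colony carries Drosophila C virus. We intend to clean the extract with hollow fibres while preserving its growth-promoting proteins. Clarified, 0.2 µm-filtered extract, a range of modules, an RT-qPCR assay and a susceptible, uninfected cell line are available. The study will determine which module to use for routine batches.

**Primary outcome.** Selection will depend on whether the permeate infects cells. Comparing particle diameter with rated pore size is inadequate, because real membranes have a spread of pores. Percentage removal is also inadequate, since a twentyfold drop from a high titre can leave enough virus to infect every flask.

**Fractions.** We will process about 10 ml through successively tighter modules, beginning at 500 kDa and continuing through 300 and 100 kDa because this virus is small. Each stage will concentrate tenfold, and its permeate will be sampled before feeding the next. Fractions will be returned to the starting volume with clean medium, with corrections for sampling.

**Genome measurements.** For each stage we will report log10(feed concentration/permeate concentration). We will also report genomes per well, calculated as concentration times inoculum volume, and give that figure more weight.

**Particle measurements.** SYBR Gold-stained material will be counted on 0.02 µm filters. Counts of the same order as genome copies would weigh against free nucleic acid. These data are supporting only, because phages stain and small RNA viruses are easily missed.

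**Infection test.** Replicate wells will receive each fraction, untreated extract or clean medium. We will track cell survival and any rise in viral RNA. A run is valid only if untreated extract infects and clean medium does not. Any permeate with detectable genomes will be presumed infectious pending this result.

**Decision.** We will take the most open membrane whose permeate causes no infection, and check that the product still supports growth. Persistent infectivity will prompt another pass or a lower cutoff. The choice will be confirmed with undepleted extract.

**Limitations.** The rationale rests on sparse evidence from a shellfish virus, so no cutoff is assumed to transfer. Negative results will be reported as no infectivity detected at the tested dose.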